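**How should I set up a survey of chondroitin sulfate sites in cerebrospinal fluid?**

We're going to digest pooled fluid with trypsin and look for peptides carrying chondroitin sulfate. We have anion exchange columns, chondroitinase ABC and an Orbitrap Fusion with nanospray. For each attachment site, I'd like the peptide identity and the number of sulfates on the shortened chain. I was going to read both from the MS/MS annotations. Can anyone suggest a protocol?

**Best answer**

Use one positive-mode run, but take the sulfate number from the precursor mass. Your MS/MS annotations would undercount, because HCD strips sulfates extensively. That happens after the precursor is recorded, and trimmed glycopeptides of 6 to 18 sugars lose only a limited amount in the Fusion's nanospray source.

1. Enrich the glycopeptides by strong anion exchange and desalt. Add 10 mU chondroitinase ABC in 50 μl of 55 mM ammonium acetate, pH 8.0. Digest for three hours for hexasaccharides or 30 seconds for longer chains.
2. Separate by C18 nanoLC with 0.2% formic acid, spraying at 1.8 kV. Acquire MS1 over m/z 600–2000 at 120,000 resolution. Fragment charges 2+ to 7+ at 30% and 40% HCD energy, at 30,000 resolution.
3. Search serine for 993.2809 + 379.1115k + 79.9568s Da, also as neutral losses, where k is the number of disaccharides beyond the hexasaccharide and s the number of sulfates. Allow s up to two for hexasaccharides and k + 3 otherwise. Set tolerances of 5 ppm for precursors and 20 ppm for fragments, and assign chains over 12 sugars by hand.
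4. Keep matches with m/z 362.11 and 214.09, at least three b/y ions, and linker fragments or the bare peptide.
5. Read s from the composition that fits the precursor within 10 ppm.
6. Subtract any phosphate, which also fits that window. Phosphorylated xylose gives a fragment 212.0086 Da above the bare peptide, against 211.9991 Da for sulfated xylose.

Natural variation can conceal some source loss, so call the counts minimums until you have overlaid chromatograms of precursors 79.9568 Da apart. Accept the counts if the lighter form is minor or elutes separately. Otherwise, repeat the injection with softer source settings. If its share is unchanged, that favors a real glycoform and you keep the counts. If its share drops, leave the earlier counts as minimums and run the survey at the softer settings.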